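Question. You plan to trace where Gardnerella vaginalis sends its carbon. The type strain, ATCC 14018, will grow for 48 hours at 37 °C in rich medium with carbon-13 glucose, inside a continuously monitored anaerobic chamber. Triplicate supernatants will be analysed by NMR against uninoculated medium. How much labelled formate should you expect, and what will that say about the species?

Model answer. Oxygen is the obvious threat to anaerobic fermentation, but the monitored chamber deals with that.

The weaker point is that one long-kept stock is assumed to be normal. Such stocks can carry mutations unrelated to the reason they were chosen, whose effects get credited to the subject under study. Mice bought as a model of slow retinal degeneration, for example, can harbour a second mutation that makes the first look far more destructive.

Here, any pathway broken in the type strain would be recorded as a route that the species doesn't use. As it happens, ATCC 14018 secretes no detectable formate, probably because of a premature stop codon in its pyruvate formate-lyase gene. Expect no labelled formate, and a carbon map missing a product that another vaginal anaerobe can consume.

The tracing should use a known producer, such as UPII 315-A. Before buying label, inspect that strain's own reading frames for each pathway being traced, and confirm secretion in triplicate 48-hour cultures, subtracting the medium blank. Type status should only break ties between strains that pass.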